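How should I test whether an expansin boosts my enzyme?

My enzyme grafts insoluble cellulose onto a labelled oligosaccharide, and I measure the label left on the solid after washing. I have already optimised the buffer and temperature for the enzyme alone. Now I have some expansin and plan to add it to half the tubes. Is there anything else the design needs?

Yes, vary the pH from the outset. Enhancement can be absent at the enzyme's own optimum yet clear elsewhere, so your optimised buffer could hide it. Pick values above and below the optimum that retain measurable activity, and include the optimum and physiological pH. At each, measure linear rates with expansin and with matched buffer, at least in triplicate. After subtracting inactivated-enzyme blanks, report with/without and with − without, because low baselines inflate ratios. Evidence is limited to one protein pair, so only your own scan can locate your best pH.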